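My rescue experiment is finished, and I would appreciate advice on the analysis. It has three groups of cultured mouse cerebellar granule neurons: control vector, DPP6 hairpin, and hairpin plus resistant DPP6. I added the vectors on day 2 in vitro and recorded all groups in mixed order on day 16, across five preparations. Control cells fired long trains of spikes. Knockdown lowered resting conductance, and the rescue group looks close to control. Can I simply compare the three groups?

Yes, compare them directly. Had you patched around days 8–10, while granule neurons are still maturing, the knockdown effect could have been too undeveloped to judge a rescue against, even with matched controls. You recorded on day 16 and your controls fired repetitively, so that concern does not apply. Compute G = ΔI/ΔV near rest and average by group within each preparation. Then estimate knockdown versus control, rescue versus knockdown, and rescue versus control, pairing by preparation and giving confidence intervals. Recovery towards control supports a specific effect of losing DPP6.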